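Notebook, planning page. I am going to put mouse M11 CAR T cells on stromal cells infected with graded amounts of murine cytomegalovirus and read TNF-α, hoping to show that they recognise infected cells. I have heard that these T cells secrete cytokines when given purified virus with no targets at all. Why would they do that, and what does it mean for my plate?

M11 binds glycoprotein B, and the particles carry it, so they trigger the CAR themselves. That gives my wells two stimuli. Free virus probably adds to any dose trend, though I can't say how much, and infected cells could account for most of it. My uninfected control lacks both stimuli, so it won't separate them.

I'll add target-free wells with graded virions, comparing M11 with irrelevant-CAR and non-transduced cells. I'll describe coculture TNF-α as a response to infected cells, free virus or both, and rest recognition on surface staining together with specific lysis.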